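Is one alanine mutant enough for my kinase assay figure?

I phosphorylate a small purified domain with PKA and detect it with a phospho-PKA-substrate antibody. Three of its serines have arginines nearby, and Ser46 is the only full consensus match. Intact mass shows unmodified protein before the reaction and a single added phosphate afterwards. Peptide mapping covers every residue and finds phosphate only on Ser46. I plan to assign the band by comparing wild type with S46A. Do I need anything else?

Make S46A and run it beside wild type, expecting the mutation to abolish the induced band. Your design is appropriate.

A motif band tends to survive a single substitution when several basic sites are phosphorylated, because these antibodies tolerate partial matches. Your mapping covers the whole domain and finds only Ser46 modified, and the intact mass agrees. The other serines carry no detectable phosphate for the antibody to bind, so there is no reason to build combined mutants.

Here is how I would prepare the figure.

1. Purify both proteins in the same way. Check that S46A is soluble and behaves like wild type in your usual folding or binding assay, so that signal loss can be attributed to the missing serine.
2. Incubate equal amounts of each with and without PKA. Keep the ATP concentration, enzyme amount and reaction time that you used for mass spectrometry, since those are the conditions you have characterized.
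3. Include a reaction containing kinase but no substrate. It will identify any bands contributed by the enzyme preparation.
4. Run everything on one gel, record a total protein stain of the membrane, and probe with your antibody. Use an exposure at which wild type is not saturated.
5. Divide each phospho-signal by the amount of domain in that lane. Subtract the value without kinase from the value with kinase, then divide the mutant difference by the wild-type difference. The result should be close to zero.
6. Repeat with independent reactions and show the loading image under the blot.

If the mutant falls to background at comparable loading, report that the band represents PKA phosphorylation of Ser46 under these in vitro conditions. Together with your mass spectra, that is a sound assignment.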